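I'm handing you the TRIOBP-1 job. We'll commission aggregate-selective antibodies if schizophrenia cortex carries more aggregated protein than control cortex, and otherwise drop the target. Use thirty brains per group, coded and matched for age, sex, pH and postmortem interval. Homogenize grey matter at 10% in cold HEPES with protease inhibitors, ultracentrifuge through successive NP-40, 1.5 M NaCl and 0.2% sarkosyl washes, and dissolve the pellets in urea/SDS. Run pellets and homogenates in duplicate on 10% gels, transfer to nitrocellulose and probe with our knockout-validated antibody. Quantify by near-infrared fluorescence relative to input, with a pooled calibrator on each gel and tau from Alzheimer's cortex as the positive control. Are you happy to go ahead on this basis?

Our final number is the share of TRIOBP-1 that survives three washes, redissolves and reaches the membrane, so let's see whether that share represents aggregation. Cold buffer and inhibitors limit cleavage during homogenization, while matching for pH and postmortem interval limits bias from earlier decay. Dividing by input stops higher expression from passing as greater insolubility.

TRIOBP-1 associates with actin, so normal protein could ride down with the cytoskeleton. What shows that our washes remove it? Nothing does. NP-40 leaves much of the cytoskeleton intact, high salt need not dismantle it, and 0.2% sarkosyl is mild. Tau tells us that an aggregate stays, but not that functional protein leaves. If the actin-bound pool is large and aggregates are scarce, even modest carryover could dominate the band. Should patients lose some of that normal pool, their pellets could look unchanged or weaker despite holding more aggregate, and we would wrongly drop the target.

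I would not decide from these pellets. I would first pilot a harsher preparation, with Triton, dense sucrose, salt with DNase and two 0.5% sarkosyl washes, adjusting it until actin is undetectable while Alzheimer's tau remains. Both conditions matter, because harsh washing can also lose real aggregates. We then run the cohort that way and base the antibody decision on the stringent fraction.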